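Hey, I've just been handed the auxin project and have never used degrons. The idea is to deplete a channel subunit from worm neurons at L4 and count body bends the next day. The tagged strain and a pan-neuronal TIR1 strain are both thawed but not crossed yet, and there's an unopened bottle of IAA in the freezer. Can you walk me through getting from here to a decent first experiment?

Start with the cross, which takes about two weeks. TIR1 destroys degron-tagged proteins when auxin is present, so you need both homozygous. Cross TIR1 males to tagged hermaphrodites, single the F1 cross progeny, then single about 48 F2s and genotype by PCR. Expect one in sixteen if the loci are unlinked. Check that the degron faces the cytoplasm and which TIR1 you have, because the F79G version needs 5-Ph-IAA instead.

Make 400 mM IAA in ethanol (70 mg/mL) and add it to NGM cooled to about 55°C for 1 mM final. Pour controls with 0.25% ethanol. Store plates cold and dark, use them within a month, and seed with concentrated OP50, since auxin can thin the lawn.

Put L4s of the double strain and both parents on auxin and control plates for 24 hours at 20°C in the dark. Transfer each worm to an unseeded plate with matching treatment, wait a minute, and count bends for a minute. Score 20 per group, blinded, on three days, including a null mutant if available.

Confirm depletion by fluorescence or Western blot. If protein persists, try 4 mM or start at L1, as membrane proteins can be stubborn. If the double strain is already impaired without auxin but the tagged parent is fine, suspect leaky degradation and switch to TIR1(F79G).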